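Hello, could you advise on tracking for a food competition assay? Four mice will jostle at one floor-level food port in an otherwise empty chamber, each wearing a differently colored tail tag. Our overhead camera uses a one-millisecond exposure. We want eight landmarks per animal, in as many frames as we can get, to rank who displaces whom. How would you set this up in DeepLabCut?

Motion blur is the usual fear with shoving animals, but your short exposure should take care of it.

I would think more about the way the assay draws every subject to one spot. Wherever features are detected first and assigned to individuals later, crowding makes the assignment ambiguous. This is probably why such trackers leave holes and confuse neighbors.

In a multi-animal project, the four heads at your port would be the points most at risk. A missing nose could read as a retreat, and an identity swap as a displacement that never happened, so the ranking might promote the wrong mouse. Even several times as much labeling is unlikely to rescue it.

Your tags allow another route. When the same identifiable mice remain on camera, a single-animal project with a set of parts for each can recover more correct points in a crowd. Use `multianimal=False` and name 32 parts by tag and landmark, such as `yellow_nose`, drawing no links between mice. Annotate all four in each frame, sampling heavily at the port, and grow the set by roughly 200 frames at a time until held-out accuracy flattens.

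Support for this is still modest, so verify it on fresh feeding scenes, counting correct points out of all those you label by hand. Because this mode always gives a position, screen for abrupt jumps and stretched bodies before scoring displacements.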